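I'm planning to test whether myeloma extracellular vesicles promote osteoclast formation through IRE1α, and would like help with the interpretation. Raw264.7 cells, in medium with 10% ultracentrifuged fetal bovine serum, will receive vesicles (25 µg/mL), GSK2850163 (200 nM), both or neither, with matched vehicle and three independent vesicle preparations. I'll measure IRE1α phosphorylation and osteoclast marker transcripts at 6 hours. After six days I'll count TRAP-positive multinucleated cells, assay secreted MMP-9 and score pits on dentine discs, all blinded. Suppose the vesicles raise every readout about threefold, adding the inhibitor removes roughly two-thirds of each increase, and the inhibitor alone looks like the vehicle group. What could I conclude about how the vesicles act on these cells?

My first question is whether six days of inhibitor could simply leave fewer healthy cells, lowering osteoclast counts, MMP-9 and pits together. A threefold response losing two-thirds of its increase falls to about 1.7-fold, so toxicity would need to remove roughly 45% of the output. That seems unlikely when the inhibitor alone resembles vehicle. Low baseline osteoclast counts could hide some harm, and differentiating cells might be more vulnerable, but normalised marker transcripts are already reduced at six hours, well before gradual cell loss could explain it. Counting total nuclei at day six would cheaply confirm this.

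I also wonder about an off-target effect. However, 200 nM is a modest concentration for this fairly selective inhibitor, and IRE1α phosphorylation falls alongside the other readouts. Another target would have to produce most of that matching suppression, which is the less likely explanation.

I would conclude that the vesicle preparations activate IRE1α and promote the formation of functional, resorbing osteoclasts in Raw264.7 cells, in substantial part through IRE1α signalling. I would not assign the remaining third to a separate pathway, because a third of the phosphorylation increase also remains, so incomplete inhibition could explain it. The experiment does not identify the responsible cargo or show that the vesicles act on IRE1α directly. To extend it, I would measure Xbp1 splicing and repeat the treatment after IRE1α knockdown.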